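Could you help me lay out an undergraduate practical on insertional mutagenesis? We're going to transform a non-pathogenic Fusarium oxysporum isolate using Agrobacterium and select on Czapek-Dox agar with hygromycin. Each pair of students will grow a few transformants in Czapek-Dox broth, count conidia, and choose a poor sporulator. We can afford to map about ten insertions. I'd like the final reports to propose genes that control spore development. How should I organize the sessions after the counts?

Put a growth comparison on rich and minimal agar ahead of the mapping. In F. oxysporum, this kind of selection yields some mutants that later grow barely or not at all on Czapek-Dox agar (CDA). Students who assume that every selected strain can feed itself could report starvation as a developmental defect.

1. Have students establish bacteria-free, single-spore cultures of each hit and the parent on rich medium. Each strain has to be tested alone, since neighboring hyphae and bacteria may feed mutants during selection.

2. Prepare potato dextrose agar (PDA), antibiotic-free CDA and sole-carbon plates. The last contain 0.17% Yeast Nitrogen Base without amino acids or ammonium sulfate, 50 mM KNO3, 1.5% agar and 1% sucrose, glycerol, ethanol, malic acid or citric acid. Bring the acids to pH 6.0.

3. In the next session, wash the conidia, adjust them to 10^7/ml, and spot 2 μl, well apart, on each medium. Include the parent throughout.

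4. After 7 days at 25°C, compare colony diameter and appearance. Normal growth everywhere makes auxotrophy unlikely. Poor growth on particular carbon sources suggests a utilization defect. Poor growth everywhere is a general defect, so those spore counts must be judged against biomass.

5. Give pairs whose strain is normal on PDA but poor on CDA a rescue experiment. They should first try amino acids, vitamins and nucleobases, pooled and then singly, and ammonium in place of nitrate, scoring both growth and sporulation. Explain that the plate pattern alone does not identify a biosynthetic gene, as peroxisome mutants can show it too.

6. Spend the mapping budget first on strains that grow normally but still sporulate poorly.

For the final report, have each pair show its growth plates beside its spore counts and propose a complementation or independent deletion to confirm a candidate gene.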